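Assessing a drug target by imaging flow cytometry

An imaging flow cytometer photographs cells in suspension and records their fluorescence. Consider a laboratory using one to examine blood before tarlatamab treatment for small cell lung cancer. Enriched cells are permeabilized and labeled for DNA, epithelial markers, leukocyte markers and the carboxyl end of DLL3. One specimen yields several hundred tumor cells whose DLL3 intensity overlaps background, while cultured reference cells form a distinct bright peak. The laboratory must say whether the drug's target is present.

A cytometer measures only the epitope that its antibody recognizes. Here that epitope lies in the cytoplasmic tail, across the membrane from tarlatamab's binding site. A splice change in the tail can apparently abolish staining while leaving the tumor responsive. Acquiring more events merely defines the negative peak more precisely, and reference cells stay bright because they make their own form of the protein.

The following procedure addresses the gap.

1. Issue an interim result of "cytoplasmic epitope not detected." Explain that drug binding is unknown and that either low expression or a variant tail could be responsible.
2. Prepare further pretreatment material by blood cell depletion, and set some aside for RNA.
3. Label unpermeabilized cells with an extracellular antibody, preferably one sharing the drug's epitope. Confirm that it works with any fixative used.
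4. Gate on nucleated cells without leukocyte markers, admitting those positive only for DLL3. A compulsory epithelial gate may discard most target-bearing cells.
5. Place the fluorescence threshold using healthy donor blood, then calculate 100 × DLL3-positive tumor cells / all tumor cells. The tentative 25% decision point must be revalidated for a different antibody or instrument.
6. Reverse transcribe the RNA, then amplify and sequence the region encoding the tail, with positively staining cells in parallel. Overall RNA abundance does not identify the splice form.
7. Read the two assays jointly. A labeled surface with an altered tail transcript points to a misleading first stain. Absence of both signals with scant RNA points to low expression.

The splicing mechanism is suggested rather than proven, its frequency is unknown, and this workup lacks clinical validation. Low staining generally predicts a poorer outcome, but a tail measurement alone does not justify withholding the drug. Even concordant negatives leave trace expression and unsampled lesions unexamined.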